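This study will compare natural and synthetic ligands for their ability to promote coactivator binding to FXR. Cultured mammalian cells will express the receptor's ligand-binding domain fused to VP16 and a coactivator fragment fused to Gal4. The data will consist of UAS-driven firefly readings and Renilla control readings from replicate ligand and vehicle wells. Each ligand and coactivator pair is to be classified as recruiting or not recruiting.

The usual first choice is to score the two fusions alone and call flat responses negative. That risks false negatives, because FXR can require cotransfected RXR even when Gal4 binds the DNA, and high agonist potency may not compensate. Since evidence for this is limited to HeLa cells, each coactivator will first be tested with and without unfused RXRα, titrated around 5 ng per 96-well culture, using vehicle and strong and weak agonists. Classification will use the lowest dose giving reproducible induction. Responses will be calculated as ligand firefly/Renilla over vehicle firefly/Renilla within one plasmid mix.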